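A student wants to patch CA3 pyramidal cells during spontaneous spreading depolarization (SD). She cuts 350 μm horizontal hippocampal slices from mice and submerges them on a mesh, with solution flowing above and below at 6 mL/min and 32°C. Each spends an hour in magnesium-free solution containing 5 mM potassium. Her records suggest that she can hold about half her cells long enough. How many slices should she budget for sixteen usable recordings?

Most people would first divide the target by the expected yield per slice. Following how a recording arises shows whether that is justified.

A slice must first generate SD, with probability p. Given that it does, the patch must hold, with probability q. Across N slices, the expected number of usable recordings is N × p × q, so obtaining k requires N = k/(p × q).

The vulnerable term is p, because the solution alone does not fix it. In submerged rat tissue it is near zero, even in young animals, and seizure-like events dominate. In mouse tissue perfused only from above it is about 0.2. Borrowing a high rate for either preparation would make the budget far too small.

This student has mouse slices with flow on both faces, which is exactly where p is about 0.8. The ordinary calculation therefore stands, giving N = 16/(0.8 × 0.5) = 40 slices. She should go ahead, allowing some spares and updating both probabilities as recordings accumulate, since yields vary between laboratories.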